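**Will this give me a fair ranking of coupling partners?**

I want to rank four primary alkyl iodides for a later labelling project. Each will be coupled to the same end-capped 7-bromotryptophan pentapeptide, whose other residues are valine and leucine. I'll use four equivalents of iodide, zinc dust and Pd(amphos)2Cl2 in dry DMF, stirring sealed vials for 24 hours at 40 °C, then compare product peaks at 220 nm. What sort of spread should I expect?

**Best answer**

Every vial in your comparison shares one component that may hardly enter solution. If getting that component dissolved is the slow step, differences between the other reagents can be masked, and side reactions have longer to compete.

Here the shared component is a very hydrophobic peptide. Such peptides can dissolve poorly in DMF, and that goes with low conversion and heavy bromine loss, probably as its cause. You may well get four small product peaks, too similar to rank, and discard perfectly useful iodides. The 7-bromo isomer is also less reactive to begin with.

Run the screen in a DMF-rich mixture with DMSO. The coupling tolerates DMSO, which dissolves these peptides, although using it neat gives poorer results than the mixtures, possibly because it coordinates the metals. Check that your peptide dissolves in anhydrous 3:2 DMF/DMSO at the working concentration, then pilot one iodide in both 3:2 and 3:1. Those ratios come from limited experience with a 6-bromo peptide, so your optimum may differ. Measure product, remaining bromide and debrominated peptide separately by LC-MS. Choose the mixture giving the most product, and supply all four vials from one degassed peptide stock in it.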